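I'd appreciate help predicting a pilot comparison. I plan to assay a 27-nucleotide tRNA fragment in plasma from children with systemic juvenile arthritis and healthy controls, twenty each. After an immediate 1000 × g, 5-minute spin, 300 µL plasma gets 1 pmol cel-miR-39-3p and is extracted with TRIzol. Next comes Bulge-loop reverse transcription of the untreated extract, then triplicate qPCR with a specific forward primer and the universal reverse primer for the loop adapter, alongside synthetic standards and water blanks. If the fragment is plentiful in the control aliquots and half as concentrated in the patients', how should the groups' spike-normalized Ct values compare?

Loop-primed reverse transcription was developed for microRNAs, which have defined ends and few modified bases. A tRNA fragment may instead carry a 3′ phosphate or cyclic phosphate. That would obstruct ligation or poly(A) tailing, but here the polymerase extends an annealed DNA primer, so the RNA needs no free 3′ hydroxyl.

Methylated bases could stall reverse transcription and make synthetic standards underestimate the absolute amount. However, a loss shared by both groups cancels. Erasing a twofold difference would require patient molecules to be copied twice as efficiently, which nothing here suggests, and a plentiful target should remain detectable.

The spike also lacks the protection of endogenous plasma RNA and degrades quickly in untreated plasma. It should therefore go in once TRIzol has been mixed with the sample, or variable losses could blur the comparison. Since 1 pmol is a large dose, its cDNA may need dilution to stay within the standard curve.

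The patients' spike-normalized Ct (fragment minus cel-miR-39) should be about one cycle higher than the controls', or roughly 1.1 cycles at 90% amplification efficiency. This corresponds to a relative abundance near 0.5, although individual values may overlap.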